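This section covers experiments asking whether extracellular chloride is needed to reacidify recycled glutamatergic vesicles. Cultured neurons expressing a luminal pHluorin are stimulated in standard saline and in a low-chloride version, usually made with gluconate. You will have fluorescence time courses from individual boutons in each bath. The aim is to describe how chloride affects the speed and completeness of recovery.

The bath buffer becomes the vesicle's buffer at endocytosis. In low chloride it can determine final pH, so equal HEPES across baths is an insufficient control.

1. Prepare chloride, gluconate and methanesulfonate salines at 5 and 25 mM HEPES each. This matters most, because a plateau in gluconate with 25 mM HEPES can disappear with less HEPES or with non-buffering methanesulfonate.
2. Keep all six even if gluconate's calculated buffering looks trivial. The mechanism is inferred from sparse evidence, and arithmetic cannot replace the test.
3. Apply solutions shortly before imaging to minimise cytosolic changes. Separate boutons labelled by luminal VGAT antibody, since GABAergic vesicles may differ.
4. Set baseline to zero and stimulation's end to one, because amplitudes fall on substitution. Fit an exponential with an unconstrained plateau.
5. Quench with MES saline, pH 5.25, directly after stimulation, and fit the protected decay at about 5 Hz. This separates acidification from endocytosis. Include an unstimulated quench for background and exchange speed.
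6. Assign to chloride only effects common to all four replacement salines. Expect slower acidification. A plateau in all four calls for examining retrieval, free calcium and a real requirement.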